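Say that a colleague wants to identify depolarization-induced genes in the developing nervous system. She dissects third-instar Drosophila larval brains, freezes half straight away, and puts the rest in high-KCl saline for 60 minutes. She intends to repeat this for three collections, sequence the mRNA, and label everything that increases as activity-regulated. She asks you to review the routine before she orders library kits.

She should choose the harvest time with a small qPCR time course first. An hour of KCl can be too short. In dissected adult brains, it raises hr38 and sr only about twofold and induces mostly stress genes, even though an hour works for optogenetic or thermogenetic firing. At 90 minutes, adult brains show close to three times as many induced genes, with larger changes. Whether larval brains follow that timing has not been established.

She also needs brains incubated without extra potassium, because her frozen controls cannot distinguish the effect of KCl from that of time in a dish.

1. Prepare normal saline. The adult recipe, as a starting point, is 108 mM NaCl, 5 mM KCl, 2 mM CaCl2, 8.2 mM MgCl2, 4 mM NaHCO3, 1 mM NaH2PO4, 5 mM trehalose, 10 mM sucrose and 5 mM HEPES, at pH 7.5 and 265 mOsm.
2. Prepare a stimulating version with NaCl lowered to 28 mM and KCl raised to 85 mM.
3. Dissect 8–10 intact brains per sample from larvae of matching age, with replicate samples for each condition.
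4. Harvest fresh brains for time zero, then collect from both solutions at 60 and 90 minutes.
5. Measure hr38 and sr, normalize to a reference gene, and divide each KCl value by the saline value for the same time.
6. Use 90 minutes if that ratio is higher then, and keep 60 if induction is already as strong. If saline raises the markers just as much, improve handling or stimulate living animals. If nothing rises, check the buffer and confirm depolarization.

She should then sequence KCl and saline samples from the chosen time, together with fresh controls. Testing the candidates with a second stimulus, such as optogenetic firing, is one way to identify general activity responses. Genes that respond only to KCl should stay on her list as possible stimulus-specific responses.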